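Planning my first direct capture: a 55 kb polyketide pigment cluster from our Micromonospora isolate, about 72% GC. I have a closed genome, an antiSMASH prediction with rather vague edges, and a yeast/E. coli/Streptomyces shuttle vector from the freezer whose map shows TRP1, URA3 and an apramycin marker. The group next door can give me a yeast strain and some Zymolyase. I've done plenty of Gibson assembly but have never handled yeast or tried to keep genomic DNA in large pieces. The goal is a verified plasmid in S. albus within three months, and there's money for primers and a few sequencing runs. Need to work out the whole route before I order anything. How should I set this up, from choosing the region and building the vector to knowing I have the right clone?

I'd use TAR cloning in yeast with Cas9-cut genomic DNA. Allow three weeks for preparation, four for capture and four for verification and conjugation.

- Check the materials first. Sequence the vector, looking for CEN/ARS, oriT and a Streptomyces integrase. For 5-FOA counterselection, you need a unique linearization site, such as PmeI, in a short linker between the ADH1 promoter and URA3. The yeast must be trp1 and ura3, ideally VL6-48N.
- Set the boundaries by comparing related clusters. Keep regulators, transporters and tailoring genes with their promoters, plus 3 to 5 kb on each side.
- Build the vector by Gibson assembly, with a 1 kb arm from each boundary on either side of the whole promoter and URA3 cassette. Keep the arms in genomic order and orientation and free of the linearization site, and avoid introducing ATGs upstream of URA3. Reclosed vector then dies on 5-FOA, while capture removes the cassette. Two 50 bp hooks between promoter and URA3, as in pCAP03, are cheaper but may capture GC-rich DNA less reliably.
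- Prepare DNA from young mycelium with lysozyme, proteinase K and gentle phenol extraction. Spool it, use wide-bore tips and never vortex. Cut just outside the arms with Cas9, testing guides on PCR products first. Restriction enzymes are cheaper if suitable sites flank the region.
- Practice making spheroplasts with circular vector on plates without 5-FOA until you get thousands of colonies. Titrate the Zymolyase, since overdigestion is the classic beginner's failure.
- Transform 0.5 µg of linear vector with 2 to 3 µg of genomic DNA, in triplicate. Plate in sorbitol top agar lacking tryptophan, with 5-FOA, for four to seven days at 30°C.
- Screen up to 100 colonies in pools with a short internal PCR containing 5% DMSO, then check both junctions.
- Electroporate positives into DH10B and grow at 30°C. Confirm by restriction digest and long-read sequencing, since PCR misses internal deletions.
- Conjugate from ET12567/pUZ8002, selecting with 50 µg/mL apramycin. Recheck exconjugants by PCR across the cluster, and compare extracts with an empty-vector strain.

If you have nothing by week seven, capture two overlapping halves and join them in yeast. A correct clone without pigment may just need other media or its activator overexpressed.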